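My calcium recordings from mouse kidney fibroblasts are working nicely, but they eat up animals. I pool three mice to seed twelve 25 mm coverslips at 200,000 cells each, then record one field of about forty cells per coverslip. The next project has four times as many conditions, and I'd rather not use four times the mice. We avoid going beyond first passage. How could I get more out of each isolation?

Seed a small patch on each coverslip at your present density. You record only forty of every 200,000 cells, so shrinking the growth area should cover the whole project without extra mice.

1. Place a sterile silicone well or cloning ring, about 6 mm in internal diameter, in the centre of each coverslip. Keep your usual coating, but let the surface dry if it tolerates this, so the silicone seals.
2. Add about 11,000 cells in 70 to 100 µl, or 6,000 if your current 200,000 settle across a whole 35 mm well. Matching density matters because sparse fibroblasts tend to become myofibroblasts, and their calcium responses may weaken.
3. Let them attach in a humidified dish for four hours or overnight, then remove the ring and add your normal medium. Record at the usual age, away from the patch edge.

Forty-eight coverslips will need at most about 530,000 cells, compared with your present 2.4 million. First compare a few patches with standard coverslips from the same isolation, checking peak amplitude and the fraction responding.

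A central droplet also works, though its area is less consistent. Put the same number of cells in 10 µl on a dry coverslip, keeping the drop about 6 mm across to preserve the density. Don't let it dry, and gently add medium once the cells attach, usually after one to two hours. Eight-well glass chambers are handier if you don't need perfusion.

With the savings, consider keeping each mouse's cells separate. Three mice then give three biological replicates, whereas a pool gives one.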